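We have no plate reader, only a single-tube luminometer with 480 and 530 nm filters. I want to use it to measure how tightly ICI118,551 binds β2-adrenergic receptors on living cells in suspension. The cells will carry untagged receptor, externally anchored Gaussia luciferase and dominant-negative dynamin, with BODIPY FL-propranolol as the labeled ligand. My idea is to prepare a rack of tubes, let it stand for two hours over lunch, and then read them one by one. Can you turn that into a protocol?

The most important change is to stand the rack in ice and keep each tube there until its turn.

Tubes report the same bystander BRET as plates, so the signal depends on both tracer occupancy and surface receptor density. The dynamin mutant blocks removal from the surface while leaving delivery possible. After a long room-temperature incubation, expect samples with a little ICI118,551 to read higher than samples with none, a shape that a competition sigmoid cannot describe. The drug may be bringing more receptors out, though this is unproven. Incubation on ice gives an ordinary curve.

1. Transfect the receptor, luciferase and dynamin plasmids at about 20:1:5.
2. Check that your instrument resolves the tracer signal, which is only around 0.01–0.03 ratio units. Weak receptor expression can make it undetectable.
3. Suspend the cells in chilled HEPES-buffered saline. Prepare replicate tubes with 300 nM tracer and graded competitor, plus controls with no tracer, tracer only, and tracer with saturating competitor.
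4. Hold everything on ice for 2 hours.
5. Take out one tube, resuspend gently, add native coelenterazine to 5 µM and read both channels at once or in quick succession. Do not wash. Keep the timing identical for every tube.
6. Calculate R as emission at 530 nm divided by emission at 480 nm. Percent signal is 100 × (R − Rblank)/(Rtracer − Rblank), where the blank lacks tracer.
7. Examine the weakest competitor doses for a consistent excess over 100%. Never drop those tubes or mask them with a fixed plateau. If an excess remains in the cold, test cells lacking transfected receptor for optical interference.
8. Fit a steadily falling curve to a one-site model. Then calculate Ki = IC50/(1 + 300 nM/Kd), taking Kd from a tracer titration on ice.
9. Read a second rack after a longer cold incubation to confirm that the IC50 has settled. Quote the temperature with your result, since affinity can depend on it.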